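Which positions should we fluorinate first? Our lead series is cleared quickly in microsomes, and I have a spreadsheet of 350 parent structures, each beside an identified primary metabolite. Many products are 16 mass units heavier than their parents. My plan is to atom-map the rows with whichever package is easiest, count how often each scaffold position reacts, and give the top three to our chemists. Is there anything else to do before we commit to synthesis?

Best answer: Those extra 16 units are an oxygen that appears nowhere on the parent side of your spreadsheet. That makes the package matter. RXNMapper sometimes borrows an existing oxygen to build the new hydroxyl, so an untouched group collects votes and your chemists may protect the wrong region.

Standardise charges and tautomers, then overlay each pair by maximum common substructure. LocalMapper is a reasonable alternative, so this is no objection to machine learning generally. For hydroxylations, count the atom that gains oxygen. For dealkylations, count the departing carbon at the cut. Add symmetry equivalents, exclude multistep products, and assign rearranged skeletons by eye. Only then rank positions.

With RXNMapper, I would budget for roughly one additional imperfect label every five or six rows. That estimate has a thin basis, and atom borrowing is only the probable reason. Label around 140 random rows yourself and separate exact, partial and neighbour-only agreement. A label containing the true atom plus two false ones still distorts your ranking.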